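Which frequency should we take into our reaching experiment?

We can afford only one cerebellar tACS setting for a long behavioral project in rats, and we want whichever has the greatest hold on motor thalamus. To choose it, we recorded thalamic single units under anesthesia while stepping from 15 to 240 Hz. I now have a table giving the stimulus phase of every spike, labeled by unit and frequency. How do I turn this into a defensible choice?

Most people would average the phase-locking value across units and take the highest point, but that can steer you away from the best setting. Near the most effective frequencies, thalamic cells often fire at two points roughly 180° apart. Those spikes offset each other in the vector average, so a weaker frequency with a single peak can win.

Add two columns to your summary for each unit and frequency: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Multiplying the phases θ by two puts opposing peaks together. Count a unit as recruited if the higher column clears 4.2/√N, with N its spike count, and shortlist the frequencies recruiting the most units. Make sure the ranking survives a different cutoff and matched spike counts.

Then view the histograms and both tuning curves. Keep the curves separate, because PLV2 gives lower scores for equally wide peaks. Before committing, rule out leftover artifact harmonics and missed spikes at the current extremes, since either can create twin peaks.

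Tuning under anesthesia may not carry over, so confirm your choice in awake rats.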